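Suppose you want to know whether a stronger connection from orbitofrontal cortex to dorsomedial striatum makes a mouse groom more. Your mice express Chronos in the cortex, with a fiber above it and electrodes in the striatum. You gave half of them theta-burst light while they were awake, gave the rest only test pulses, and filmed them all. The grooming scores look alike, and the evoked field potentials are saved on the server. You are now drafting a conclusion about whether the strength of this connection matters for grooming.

Before you write that it doesn't, ask whether you ever strengthened it. Theta-burst earned its reputation in slices. It also works in some awake preparations, but in this pathway you should expect responses to stay near control levels. Your two groups may have had equally strong connections all along.

So open those recordings. Take the peak-to-peak amplitude in the 100 milliseconds after each test pulse. Bin by minute, divide by the baseline mean, and multiply by 100. Average the electrodes within each mouse. Then subtract the controls' change from the theta-burst group's change, and put a confidence interval on the difference. If it sits tightly around zero, your videos cannot tell you what strengthening does.

Next, show that the signal can move. Five minutes at 60 Hz should depress it strongly. You might even use that to study weakening, but track locomotion, because mice speed up during the train and slow down afterward.

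The evidence for this pathway is thin, and laboratories get mixed results. Verify the change in your own animals before you interpret their behavior.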